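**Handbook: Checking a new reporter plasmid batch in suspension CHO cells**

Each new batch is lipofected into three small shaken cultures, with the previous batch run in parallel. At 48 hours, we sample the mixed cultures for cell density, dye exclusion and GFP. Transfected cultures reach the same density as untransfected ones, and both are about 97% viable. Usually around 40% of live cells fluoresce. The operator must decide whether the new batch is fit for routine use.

A hurried assessment might blame the nonfluorescent majority on transfection toxicity and recommend an unnecessary additive. Where lipofection does cause heavy apoptotic loss, a pan-caspase inhibitor such as Q-VD-OPh, supplied just before the complexes and kept in the medium, can increase survival and expression. Our samples represent the entire culture and show normal growth and viability, so follow the standard procedure.

1. Transfect in the usual medium without inhibitor, because these cultures have no appreciable loss to rescue.
2. Mix each flask before sampling, since settling distorts the count.
3. Record density and dye exclusion beside the untransfected values. This confirms that the new preparation is tolerated as well as earlier ones.
4. Set the fluorescence threshold on live untransfected cells, so that autofluorescence is not scored as expression.
5. Multiply total cells by the viable fraction and by the GFP-positive fraction of viable cells. This gives the number of useful cells.
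6. Accept the batch if its yield matches the previous batch within normal replicate variation, because equivalent performance is the purpose of this check.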